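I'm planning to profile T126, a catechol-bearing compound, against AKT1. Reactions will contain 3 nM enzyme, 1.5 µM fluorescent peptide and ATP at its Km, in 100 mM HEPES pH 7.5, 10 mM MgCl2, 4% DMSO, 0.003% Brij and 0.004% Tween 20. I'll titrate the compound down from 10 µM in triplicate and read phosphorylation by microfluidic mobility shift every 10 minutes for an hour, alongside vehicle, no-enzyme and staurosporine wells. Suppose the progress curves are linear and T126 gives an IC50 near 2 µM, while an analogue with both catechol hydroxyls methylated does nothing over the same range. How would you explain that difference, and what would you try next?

Let's start with what the instrument sees. It separates phosphorylated from unphosphorylated peptide and reports their ratio, so a compound that quenches fluorescence should dim both peaks and leave conversion largely unchanged. We probably have a real loss of kinase activity. Could we get that without T126 fitting a binding pocket?

Catechols bind metals, and methylation would abolish that, so we might suspect magnesium depletion. But we have at most 10 µM compound against 10 mM magnesium. Even one-to-one capture removes only 0.1%, and we would need to lose most of it. We can drop that explanation.

Oxidation deserves more thought. A catechol can form a quinone that attacks cysteines, AKT1 has reactive ones near its active site, and our buffer has no thiol to intercept it. The dimethyl ether couldn't do this, so the analogue alone cannot distinguish reactivity from recognition. However, quinone forming during the assay should progressively inactivate the enzyme and bend the curves over, whereas ours stay linear for an hour. We would need modification that finishes before the first read and then stops, perhaps from oxidised material in the stock. That is possible, but less likely than a rapidly established binding equilibrium.

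Our best reading is therefore that T126 is a reversible, low-micromolar inhibitor whose free hydroxyls matter for binding, probably as hydrogen-bond donors, although the added methyls could also clash with the pocket. Next we would repeat the titration with fresh, LC-MS-checked compound, with and without 1 mM glutathione, and confirm that activity returns after preincubation and a large dilution. Then we would raise ATP. For simple competition, going from Km to ten times Km should move the IC50 from 2 to about 11 µM, implying a Ki near 1 µM, so we should extend the dose range. Finally, the two monomethyl analogues would tell us which hydroxyl matters more.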